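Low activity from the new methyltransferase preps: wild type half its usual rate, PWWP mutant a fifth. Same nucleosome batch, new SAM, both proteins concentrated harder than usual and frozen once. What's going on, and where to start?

My best bet is aggregation from concentrating and freezing, with the less stable mutant suffering more. Poor SAM could also lower both rates, and some of the mutant's deficit may be real, since PWWP domains help engage nucleosomes.

1. Spin thawed aliquots at 20,000 g for 10 minutes, remeasure the protein and assay the supernatants. Protein loss suggests precipitation, while size exclusion will reveal soluble aggregates.
2. In the same run, test old and new SAM, ideally with a trusted enzyme prep. If only new SAM is slow, check its concentration and replace it, storing acidic aliquots at −80 °C.
3. If the protein is at fault, recover the unaggregated peak or reprep at your usual concentration, flash freezing small aliquots in 10% glycerol.

Keep some unfrozen for comparison, and judge the mutant only once wild type recovers.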